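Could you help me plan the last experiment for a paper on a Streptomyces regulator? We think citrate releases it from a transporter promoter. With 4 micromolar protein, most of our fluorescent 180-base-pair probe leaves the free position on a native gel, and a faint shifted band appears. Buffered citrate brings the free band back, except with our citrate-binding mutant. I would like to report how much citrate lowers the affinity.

Most people would plot free probe against citrate and cite the mutant as proof. That counts precipitated DNA as promoter complex. Citrate might simply keep the mixture soluble, an effect the mutant would also lose.

1. Titrate the regulator against unrelated DNA of about 180 base pairs. If this also vanishes without discrete bands, suspect aggregation.
2. Rescan with the wells included. Express free probe (F), complex (C), well signal (W) and smear (S) as fractions of an equally loaded DNA-only lane. Missing probe is 1 − F − C − W − S.
3. Watch that faint band most closely. If it persists while well or missing signal feeds F, suspect solubilization.
4. Spin wild-type and mutant protein with and without DNA and citrate. Look for pellets and loss of supernatant signal.
5. Adjust protein, salt or detergent until little sediments. Then run replicate thermophoresis titrations on cleared samples containing buffer, saturating citrate or a nonbinding analogue.

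Report Kd with citrate divided by Kd without it, and call binding weaker only if the change clearly exceeds both experimental uncertainty and the analogue's effect.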